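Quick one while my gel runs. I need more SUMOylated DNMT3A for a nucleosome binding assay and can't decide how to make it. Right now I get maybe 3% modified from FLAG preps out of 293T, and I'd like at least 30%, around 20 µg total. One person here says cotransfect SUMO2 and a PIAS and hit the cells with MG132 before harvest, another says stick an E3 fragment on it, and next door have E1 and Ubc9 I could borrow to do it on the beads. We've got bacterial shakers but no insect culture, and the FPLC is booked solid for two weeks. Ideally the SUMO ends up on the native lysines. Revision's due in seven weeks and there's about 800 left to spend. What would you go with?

I'd do it on the beads with next door's enzymes, adding a free E3 fragment if needed. That modifies DNMT3A's own lysines, needs no FPLC and gives you a matched control by omitting ATP. PIAS cotransfection is unlikely to reach 30%, and MG132 tends to add ubiquitylated species.

Pilot it this week. Wash the loaded FLAG beads with 500 mM NaCl, then equilibrate in 20 mM HEPES pH 7.5, 100 mM NaCl, 5 mM MgCl2, 0.05% Tween and 0.1 mM DTT (high DTT damages the antibody). Add 100 nM E1, 10 to 20 µM mature SUMO2, 2 mM ATP and either 0.5 or 3 µM Ubc9. Mix at 30 °C and sample at 30, 90 and 180 minutes.

Ubc9 alone may fall short, so source an E3 plasmid now. The ZNF451 N-terminal fragment suits SUMO2, while RanBP2 IR1-M suits SUMO1. Both, like SUMO itself, can be made in E. coli and purified on gravity columns within your budget. Titrate 50 to 500 nM and use the lowest that works, since excess encourages chains and extra sites. If modification stalls, try eluted DNMT3A in solution.

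For the full prep, start with 50 to 60 µg to allow for losses. Wash out the enzymes with high salt, elute with 150 to 300 µg/mL 3xFLAG peptide in 300 mM NaCl, and quantify on Coomassie against BSA. Save some for site mapping, as in vitro preferences can differ from those in cells. Treating a portion with SENP2 will show whether any binding change depends on SUMO.

If you're not near 30% by week three, switch to a ZNF451 fusion in 293T with extra SUMO2, lysing with 20 mM NEM. Leave out MG132, which can lower modification by this module, probably by draining free SUMO2/3. That may not hold for every fusion, so check a well with and without it before scaling up. Include a TEV site so the module can't affect binding, and clone it in the meantime. NEM also alkylates DNMT3A, so treat the control identically and check that it still binds nucleosomes.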